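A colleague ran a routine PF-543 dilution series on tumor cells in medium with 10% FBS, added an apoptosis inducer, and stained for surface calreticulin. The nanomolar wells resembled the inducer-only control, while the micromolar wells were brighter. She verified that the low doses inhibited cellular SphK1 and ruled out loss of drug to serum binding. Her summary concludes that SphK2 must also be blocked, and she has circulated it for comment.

Curves like this can arise when serum provides the sphingosine-1-phosphate (S1P) that inhibited SphK1 no longer makes. Neither of her controls addresses that outside supply, so the isoform should stay unassigned.

She should rinse the cells and repeat the series in 5% delipidated and 5% ordinary FBS, keeping the inducer submaximal in each. If 100 nM PF-543 lifts the signal above inducer alone in delipidated serum, SphK1 inhibition appears sufficient there. Support for this explanation is limited, so she should also see whether returning albumin-bound S1P removes the gain.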